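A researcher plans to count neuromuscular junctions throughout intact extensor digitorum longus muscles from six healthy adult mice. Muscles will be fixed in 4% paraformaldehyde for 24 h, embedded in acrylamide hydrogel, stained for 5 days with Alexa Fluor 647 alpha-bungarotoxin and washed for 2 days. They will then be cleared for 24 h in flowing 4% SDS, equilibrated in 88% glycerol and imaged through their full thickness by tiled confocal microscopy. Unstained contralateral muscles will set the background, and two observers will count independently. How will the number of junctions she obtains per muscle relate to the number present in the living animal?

Her count will probably fall far below the true number, and she may see almost no junctions.

Bungarotoxin binds tightly but noncovalently, and it needs a folded receptor. Because she adds it after fixation and embedding, nothing anchors it to the tissue or gel. A day in flowing 4% SDS should disrupt that binding and wash the label away, even if the fluorophore survives. Unstained muscles and independent observers cannot reveal junctions that have lost their label.

Staining after SDS is also unreliable, since the receptors may remain denatured. She should omit SDS, clear in glycerol and confirm labelling at full depth, checking her counts against conventionally stained serial sections.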